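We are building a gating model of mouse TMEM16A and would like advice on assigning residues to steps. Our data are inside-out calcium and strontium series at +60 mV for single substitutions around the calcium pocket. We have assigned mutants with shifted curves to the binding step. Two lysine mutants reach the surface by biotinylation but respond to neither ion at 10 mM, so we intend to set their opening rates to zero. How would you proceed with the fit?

Find out whether those two can open before fixing any rate. Calcium and strontium favor the same oxygen ligands, so one substitution can defeat both while leaving the gate usable. The informative activator is the one your mutations compromise least, which you cannot identify from wildtype potency. Cadmium trails calcium by three orders of magnitude on wildtype, but generally keeps working at millimolar levels in pocket mutants. It requires no cysteine substitution.

Make a chelator-free solution of 140 mM NaCl and 10 mM HEPES at pH 7.2, and try 10 µM to 10 mM CdCl₂ on wildtype and both mutants. Then finish each calcium series with 10 mM cadmium, requiring recovery on washout and no equivalent current from untransfected cells.

If a mutant responds, drop the zero opening rate and model it as having impaired calcium activation. Do not treat its cadmium current as full activation, since it may be unsaturated, or assume that cadmium uses the calcium site, which is uncertain. If it stays silent, leave it unassigned, because rundown or an empty patch would look the same.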